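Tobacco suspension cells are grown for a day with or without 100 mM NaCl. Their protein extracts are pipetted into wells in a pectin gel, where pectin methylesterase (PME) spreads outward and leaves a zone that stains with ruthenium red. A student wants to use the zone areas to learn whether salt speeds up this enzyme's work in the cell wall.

Zone area grows with E × k, where E is enzyme amount and k is activity per molecule under the surrounding ions. A shared gel gives both extracts the same k, leaving only E to differ. Yet salt appears to raise k, at least in Arabidopsis.

It follows that the student must fix E and vary the ions. Extract with 500 mM KCl instead of NaCl, then load equal aliquots into gels with and without 100 mM added NaCl. Because gels cannot show what happened in tobacco cells, also probe pectin from both cultures with the 2F4 antibody for de-esterification.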